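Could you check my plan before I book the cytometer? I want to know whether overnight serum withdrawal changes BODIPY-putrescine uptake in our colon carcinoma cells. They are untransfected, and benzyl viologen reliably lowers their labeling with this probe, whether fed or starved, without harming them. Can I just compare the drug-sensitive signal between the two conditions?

Your signal comes from probe entering through the cells' own transport system, plus background. Benzyl viologen can mislead when its effect is assumed to transfer to another line, particularly one overexpressing ATP13A4. Your cells are untransfected and respond under both conditions, so go ahead.

Apply your established pretreatment alongside vehicle, label with 1 µM probe for two hours, wash, and read live cells. Subtract treated from vehicle mean fluorescence separately for fed and starved cultures. Compare those differences as drug-sensitive uptake, without assigning them to a particular transporter.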